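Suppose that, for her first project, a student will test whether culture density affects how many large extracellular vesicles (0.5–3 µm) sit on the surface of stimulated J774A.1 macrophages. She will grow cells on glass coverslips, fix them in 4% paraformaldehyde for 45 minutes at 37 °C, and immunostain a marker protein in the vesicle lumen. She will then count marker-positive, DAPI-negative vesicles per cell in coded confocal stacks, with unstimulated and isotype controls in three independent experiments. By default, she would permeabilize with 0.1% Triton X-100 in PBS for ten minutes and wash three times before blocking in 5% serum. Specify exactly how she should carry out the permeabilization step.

Ten minutes in 0.1% Triton works for whole cells because formaldehyde crosslinks their dense protein and cytoskeleton into a scaffold that survives when the lipids are removed. Formaldehyde does little to fix the lipids themselves. A large vesicle may be mostly membrane around a dilute lumen, attached to the cell by a small contact. Triton could empty it, collapse it or release it into the washes, and these are the objects she is counting.

The long, warm fixation helps retain protein, but cannot supply a scaffold where little exists. Her controls would not expose the loss either. Isotype staining addresses nonspecific binding, coding addresses observer bias, and unstimulated cells should have few vesicles anyway. Nor can she assume that losses cancel between densities, since density may alter vesicle size or content.

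Omitting permeabilization would leave the luminal marker inaccessible. Saponin is a better fit because it opens pores in cholesterol-containing membranes while leaving much of the bilayer in place. I am assuming these vesicles derive from the plasma membrane and so contain enough cholesterol, which their size and position make likely. Its effect reverses on washout, so it must stay present during staining.

After fixation, have her rinse gently three times in PBS, then incubate in 0.05% saponin in PBS for ten minutes at room temperature. She should move directly into 5% serum with 0.05% saponin, without the three intervening washes, and keep that saponin concentration in both antibody solutions and their washes. All liquid should go down the well wall, with no shaking, vacuum aspiration or drying, and a final PBS rinse before mounting.

Before the density series, she should image the same fields of one stimulated, fixed coverslip by transmitted light before and after staining, to confirm that the vesicles remain and take up antibody. Triton poses enough risk of erasing her readout that she should use saponin from the start.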